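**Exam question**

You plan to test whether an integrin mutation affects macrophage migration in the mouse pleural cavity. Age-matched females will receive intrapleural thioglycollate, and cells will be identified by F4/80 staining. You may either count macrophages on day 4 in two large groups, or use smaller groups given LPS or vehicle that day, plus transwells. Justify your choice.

**Model answer**

The first option estimates a rate from an abundance, which also depends on residence time. For example, closed clamps of the bacterial protein ParB are scarce despite ample DNA loading, probably because they reopen rapidly.

Here, prolonged residence could compensate for poor recruitment, making defective cells appear normal.

I choose the second. In the peritoneum, normal late counts can conceal impaired migration, plausibly because entry and exit both slow. The pleura may behave likewise, but needs checking. I would first establish an LPS dose that clearly lowers wild-type counts within four hours, then compare four-hour LPS/vehicle ratios between genotypes on day 4. Irrespective of those counts, I would measure basal and MCP-1-stimulated transwell migration in cells unexposed to LPS.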